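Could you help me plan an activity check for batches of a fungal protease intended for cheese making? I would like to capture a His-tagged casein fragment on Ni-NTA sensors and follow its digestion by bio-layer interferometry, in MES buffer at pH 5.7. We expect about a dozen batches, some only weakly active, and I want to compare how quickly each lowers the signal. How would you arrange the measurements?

Begin by finding out how much substrate leaves without enzyme, since that will look like digestion. His6-MBP-fluorescent protein fusions near pH 5.5 lose signal in a first tube wash and then stop losing it in a drop. Your protein and buffer may behave differently, but subtracting the first wash risks making weak batches look dead.

Load one sensor and move it through plain buffer in a 250 µL tube, a 4 µL drop, a fresh tube and a fresh drop, allowing 60 seconds in each. Compare the slopes and disregard the jumps.

If loss resumes in the second tube and halts in the last drop, work in drops. If the second tube is flat, washing time accounts for the settling and either vessel is suitable. If the drops also lose signal, subtract a matched blank, and try a pH above 6 if your enzyme tolerates it.

For the batches, start with a 60-second tube wash, a 30-second drop wash and digestion in a fresh drop. Treat a buffer blank and inactivated protease identically. When those stay nearly flat, rank the batches by their reaction slopes.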